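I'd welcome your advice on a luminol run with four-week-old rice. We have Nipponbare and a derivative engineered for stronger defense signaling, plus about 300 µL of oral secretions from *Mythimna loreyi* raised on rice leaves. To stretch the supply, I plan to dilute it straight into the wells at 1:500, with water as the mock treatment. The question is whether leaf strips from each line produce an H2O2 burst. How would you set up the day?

Change the preparation before you book the reader. Straight from the caterpillar, these secretions lower luminol chemiluminescence even at your dilution, and treated rice strips can show no detectable rise. You would be unable to tell a masked burst from little peroxide production. The mock can't separate those, having neither stimulus nor interference.

Load the secretions into dialysis tubing with a 3.5 kDa cut-off, dialyze, and recover the liquid inside. Cut strips from both lines and let them rest in sterile water. Take a baseline reading, then add the recovered fraction at 1:100, which is 2 µL in a final 200 µL. Give parallel strips from each line water. Read again at one, three and five hours, comparing each line with its own mock.

Highly responsive engineered rice gives measurable H2O2 this way. Ordinary rice gives less, so your Nipponbare may not show a clear burst. Because dialysis removes small molecules, describe the outcome as a response to the high-molecular-weight fraction. Commit your supply to that preparation and run both lines together.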